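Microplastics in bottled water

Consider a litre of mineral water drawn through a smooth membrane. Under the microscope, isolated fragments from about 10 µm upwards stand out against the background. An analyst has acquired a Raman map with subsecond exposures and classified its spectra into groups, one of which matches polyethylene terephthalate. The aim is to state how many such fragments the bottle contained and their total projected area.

Measure the fragments in an optical image, and identify each from one long spectrum near its centre. A fast map leaves noisy peripheral spectra unclassified, trimming some fragments and overlooking others. It may retain only about half of them and a third of their area.

Photograph the flattened membrane in darkfield, with more than about 50 pixels covering the smallest target. Smooth gently, then threshold against the Gaussian-weighted local mean minus a constant, trying windows of 49 and 9 pixels for large and small objects. Validate the settings against several manually outlined images, checking both omissions and spurious objects.

Acquire about 20 s per fragment, well within the material, and compare the spectrum with a library. Verify on several that position does not change the answer. Then count the matches and add their optical areas. Crowded membranes require a smaller sample, while poorly visible or composite fragments may require careful mapping.

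Not every laboratory finds the same shortfall. Estimate yours from the ratio of mapped area to confirmed optical area, and avoid borrowed correction factors.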